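Can a mouse seem to lose its taste for sugar while drinking just as much? It can, because preference is sucrose intake divided by total intake. An unfamiliar injection can increase water drinking, probably through stress, and down goes the score. Whenever a procedure enlarges the bottom of a fraction, we risk blaming the top.

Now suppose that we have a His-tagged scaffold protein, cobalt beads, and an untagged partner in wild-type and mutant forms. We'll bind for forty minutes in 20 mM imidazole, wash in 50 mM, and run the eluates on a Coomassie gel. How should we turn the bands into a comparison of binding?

You may want to divide partner by recovered scaffold. But that scaffold, like total drinking, is itself an outcome. Stringent washes remove some bait, and a bound partner can help it stay, though nobody knows how commonly. If wild type retains twice the scaffold, a mutant bringing down 25% as much partner scores 50%.

So hold scaffold input, bead volume, washes and loading constant. Convert bands to picomoles with each protein's own standards, subtract the partner recovered without scaffold, and compare mutant with wild type at matched doses. Plot recovered scaffold separately, and divide by it only if replicates show that it matches a scaffold-only control throughout.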